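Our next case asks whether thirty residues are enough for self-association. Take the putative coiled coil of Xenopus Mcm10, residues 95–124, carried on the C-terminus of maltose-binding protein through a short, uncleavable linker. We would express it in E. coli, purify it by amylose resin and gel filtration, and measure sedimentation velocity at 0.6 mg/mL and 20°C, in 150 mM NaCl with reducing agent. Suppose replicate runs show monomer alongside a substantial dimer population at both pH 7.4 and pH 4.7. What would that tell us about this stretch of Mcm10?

The obvious reading is that these thirty residues bring two fusion molecules together. Since maltose-binding protein makes up over nine tenths of the mass, however, we should ask whether the carrier could be responsible, particularly at pH 4.7, where it is near its isoelectric point and charge repulsion is weak.

For that to overturn our reading, the carrier would have to account for the dimer at pH 7.4 as well. Our fusion is roughly 44 kDa, so 0.6 mg/mL is about 14 µM, and maltose-binding protein is a well-behaved monomer at neutral pH at this concentration and well above it. Acid-induced stickiness cannot explain a dimer in neutral buffer, and we would expect it to give a spread of larger species, whereas we see the same two species under both conditions. The reducing agent also makes a disulfide link implausible.

We therefore conclude that residues 95–124 are sufficient for self-association. They form dimers at both pH values, with the remaining monomer suggesting a modest affinity, roughly in the micromolar range.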